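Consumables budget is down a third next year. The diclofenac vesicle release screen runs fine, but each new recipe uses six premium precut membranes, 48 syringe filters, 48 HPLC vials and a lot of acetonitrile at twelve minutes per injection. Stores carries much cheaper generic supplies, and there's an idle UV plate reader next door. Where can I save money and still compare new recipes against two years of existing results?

Keep the membranes, since changing them is likeliest to break comparability. A substitute can match on drug solution or one recipe yet rank others differently, so you'd need to compare rate, lag and retained drug across your recipes, especially the most lipid-rich. Save elsewhere:

1. Shorten the HPLC run. A shorter, narrower column with the same packing can cut acetonitrile by 70% or more.
2. Drop the syringe filters if receptor samples are clear, or centrifuge instead. Confirm that results match filtered samples.
3. Buy generic vials, checking blanks and recovery once.
4. Screen in triplicate, reserving six cells for finalists, which nearly halves consumption.

The plate reader could replace screening HPLC at about 276 nm, but needs UV-transparent plates, and lipids can interfere. Use it only if drug-free vesicle blanks are negligible and even early samples match HPLC within about 5%.

Before switching, run one well-characterised recipe both ways, six cells each, aiming for release rates within 10%.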